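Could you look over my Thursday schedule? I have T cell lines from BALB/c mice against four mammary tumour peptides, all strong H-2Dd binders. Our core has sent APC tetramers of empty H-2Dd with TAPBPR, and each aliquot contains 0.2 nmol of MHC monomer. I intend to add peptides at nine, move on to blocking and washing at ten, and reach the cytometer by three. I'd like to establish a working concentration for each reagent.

Please begin on Wednesday evening. Strong binders still displace TAPBPR slowly from H-2Dd, and whatever remains bound at ten will survive your washes. You could end up needing two to three times more tetramer for half-maximal staining, although how much this varies between peptides is uncertain.

On Wednesday, add 2 nmol of peptide per aliquot, a tenfold excess, and leave the tubes at 4 °C overnight. Keep one extra aliquot without peptide.

On Thursday, block with a tenfold molar excess of biotin for an hour at room temperature. Wash the four reagents individually on 100 kDa filters, using about 1,000 volumes of PBS each. Then run SDS-PAGE. The 45–50 kDa TAPBPR band in your extra aliquot must be missing from the loaded samples. Any that retain it need more loading time, a peptide-binding check and another wash, even if that means moving your booking.

Choose working concentrations from full titrations on the matching lines, including refolded and irrelevant-peptide tetramers. Refrigerate what is left and use it within three weeks.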